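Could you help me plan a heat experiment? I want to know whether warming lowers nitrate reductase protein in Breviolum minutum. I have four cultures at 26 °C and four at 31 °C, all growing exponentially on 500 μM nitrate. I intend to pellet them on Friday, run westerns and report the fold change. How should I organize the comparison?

First secure a measurable band. Cells growing steadily on nitrate often show little or no nitrate reductase (NR), so Friday's harvest could leave you comparing blanks. NR accumulates when starved cells meet nitrate again.

1. Save replete samples, then give every culture four days in nitrogen-free medium.
2. Sample that baseline and split each culture into 500 μM nitrate, 500 μM ammonium and no nitrogen. Keep ammonium out of the nitrate flasks, because it suppresses induction.
3. Illuminate at about 150 μmol photons/m²/s, harvest at three and six hours, and process immediately.
4. Blot beside purified plant NR and an induced extract. Divide the background-corrected band near 110 kDa by cytochrome f near 32 kDa, checking that heat leaves this reference stable.
5. Compare the rise over baseline between temperatures, with cultures as replicates.

Pilot the timing at both temperatures, since a shifted peak could resemble a smaller one. Your result will describe how warming affects NR induction. Conclusions about assimilation would require activity or isotope measurements.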